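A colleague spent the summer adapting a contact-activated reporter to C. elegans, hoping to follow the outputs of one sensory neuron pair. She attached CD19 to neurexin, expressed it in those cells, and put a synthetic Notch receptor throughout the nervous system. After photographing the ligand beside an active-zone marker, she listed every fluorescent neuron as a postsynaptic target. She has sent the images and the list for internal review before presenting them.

Choose the targeting domain by testing it against neurons known not to be partners, and hold the list until then. In flies, neurexin fusions can concentrate at active zones yet label projection neurons of the wrong glomeruli. Residual ligand at nonsynaptic contacts is the likely cause, and her photographs cannot exclude it.

She should use the worm's electron microscopy reconstructions to pick identifiable neurons that touch her donors without receiving synapses from them. She should then express the receptor and a membrane-bound reporter in those cells and in established partners, confirming receptor expression by staining its tag.

Alongside neurexin, she should try synaptobrevin with CD19 after its transmembrane segment, and syndecan with CD19 at its amino terminus. These are the best starting points from flies. A construct passes if it labels established partners while non-partner labeling stays at the level of animals without donor ligand. Any dose change calls for a repeat.

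Fly results vary among laboratories and may not transfer to worms, so every construct needs this check. Unexpected targets still require confirmation by electron microscopy or paired recordings.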